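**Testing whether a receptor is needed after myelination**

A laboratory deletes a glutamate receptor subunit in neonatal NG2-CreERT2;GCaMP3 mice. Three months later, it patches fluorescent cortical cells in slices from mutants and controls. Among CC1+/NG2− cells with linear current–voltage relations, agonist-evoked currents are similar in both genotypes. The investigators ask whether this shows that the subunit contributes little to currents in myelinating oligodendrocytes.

The comparison probably concerns premyelinating cells, which share this electrical and staining profile. Maturing oligodendrocytes lose GCaMP3 brightness, so those carrying sheaths may scarcely have been sampled, despite the animals' age. Restrict the conclusion to "differentiating (putatively premyelinating) oligodendrocytes selected by live fluorescence." As evidence for this bias is limited, verify the stage in both genotypes by staining biocytin-filled cells for myelin basic protein. To answer the original question, repeat the recordings with a reporter shown to remain bright in mature cells, including only cells whose processes connect to stained sheaths.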